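A step that keeps only part of a sample distorts the result whenever the things being studied differ in their chances of being kept.

Ecologists collecting bacteria from seawater first strain out larger plankton. A fibrous cartridge rated at twenty times the bacterial diameter can remove a third or more of the bacteria too, probably by trapping them within its thickness. The water then seems poorer than it is.

Food microbiologists identify bacteria by sequencing the gene gyrB, but some species yield mostly a related gene, parE. Deleting those reads as off-target makes these species look rare. In both cases, routine tidying takes away some of the answer.

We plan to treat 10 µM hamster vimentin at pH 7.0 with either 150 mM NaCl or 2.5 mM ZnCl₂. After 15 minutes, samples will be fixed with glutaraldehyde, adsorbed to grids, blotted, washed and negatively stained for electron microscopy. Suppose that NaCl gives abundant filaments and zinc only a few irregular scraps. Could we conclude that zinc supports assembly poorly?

The microscope sees only what attaches to a surface and stays there. Objects of different sizes and shapes need not do so equally, so a treatment that changes the product's form can seem to change its amount. The grid corresponds to the filtered water or the retained reads, and the blotting paper and washes to the cartridge or the deleted ones. We could mistake poor recovery for poor assembly.

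In fact, zinc assembles vimentin into bundles large enough for light microscopy, while grids show little even after fixation. The bundles probably adsorb badly or wash away, although this is untested. Unlike deleted reads, they cannot be restored afterwards, so observe them where they form. Mix 5 µL of protein with 5 µL of 5 mM ZnCl₂ on a glass slide, add a coverslip, and leave for 15 minutes without drying. Image unwashed by differential interference contrast, alongside zinc without protein. Confirm by fluorescence, using one part FITC-labelled vimentin to four unlabelled. Keep electron microscopy for the NaCl filaments, which are too thin to resolve optically.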